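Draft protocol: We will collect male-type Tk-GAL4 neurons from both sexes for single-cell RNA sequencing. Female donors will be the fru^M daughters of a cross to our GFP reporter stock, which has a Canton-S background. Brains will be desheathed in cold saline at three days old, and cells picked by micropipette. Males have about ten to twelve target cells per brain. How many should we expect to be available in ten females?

Comments: The yield estimate would borrow a number from one genotype for another, on the grounds that both express the determining factor. Expression alone doesn't ensure an equal outcome, which may vary with the other allele at the locus. Harvesting from a partly converted animal gives less material, and possibly an unrepresentative subset.

Canton-S contributes wild-type fru, making these donors fru^M/+. They specify the neurons incompletely, so expect fewer than the 100 to 120 cells that ten males would offer. If the cells that do form are a particular subset, that could also masquerade as a sex difference in expression. One copy of fru^M gives the full number when it lies over the fru^4-40 deficiency, though nobody knows why. Please revise as follows.

1. Introduce fru^4-40 into the reporter stock, recombining where necessary, and use fru^M/fru^4-40 donors.
2. Avoid the hypomorphic fru^FLP for refining the label. Use Otd-nls:FLPo if needed.
3. Count FruM-stained target cells in pilot brains before fixing donor numbers.
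4. Label every collection with both fru alleles, and never pool fru^M/+ cells with the others.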